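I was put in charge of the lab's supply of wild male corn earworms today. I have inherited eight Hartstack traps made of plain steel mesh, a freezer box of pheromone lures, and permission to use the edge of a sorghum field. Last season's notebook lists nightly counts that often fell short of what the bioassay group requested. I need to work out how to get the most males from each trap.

My first instinct is to bait the traps and put them out as they are, but that attends only to smell. Males apparently also use brightness contrast after dark, and gray mesh barely stands out from sorghum.

So I will wrap each cone and collector in white cheesecloth, tied separately so I can still empty them. Yellow would also do. I need matching weave and layers, an open entrance and funnel, a lure centered in the entrance, and no leaves hiding the trap. I will change the cloth when it gets dingy.

How much can I promise? The catch might rise by only about half, or it might multiply several times, and I cannot predict which. I will therefore begin with four pairs, each with one wrapped and one bare trap on identical lures, and swap positions nightly. I will compare raw counts, each trap's fraction of its pair's nightly total, and how many moths survive. If the cloth yields more live males here, I will wrap the other four.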